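How can something that produces nothing score as a producer? In nanovials, tiny open particles that each catch one cell's secreted antibody, stray antibody crosses the shared loading liquid and sticks to other vials. Cells that never secreted it then look positive.

Something similar happens with liposomes, membrane bubbles in which an enzyme makes a nucleotide needed to copy its gene. Inactive genes in nearby bubbles get copied too, probably because the nucleotide leaks. In both cases, sharing a liquid lets neighbors take undeserved credit.

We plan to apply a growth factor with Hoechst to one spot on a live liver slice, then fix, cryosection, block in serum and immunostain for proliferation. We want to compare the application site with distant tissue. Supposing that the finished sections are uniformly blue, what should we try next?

Once again, marked and unmarked regions share a bath before being read, and anything mobile can erase their difference. The spot is our producer, distant nuclei are its neighbors, and blocking solution connects them. We could end up rebuilding a delivery system that works.

In tumor slices, Hoechst can remain localized after fixation and cutting yet spread everywhere on wetting, probably through movement of residual dye. For liver that is a suspicion, so photograph a spare section dry, wet it, and look again. A spot that spreads would confirm it. Unlike those suspensions, sections can be read without liquid. Record each one air-dried, before any buffer or mountant, then immunostain and overlay the images using vessel holes and edges.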